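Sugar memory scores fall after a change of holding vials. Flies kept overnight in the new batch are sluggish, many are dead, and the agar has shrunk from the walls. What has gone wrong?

The flies are almost certainly dehydrated. Agar pulls away from the walls as it loses water, and starved flies have no other source overnight. The survivors are probably too weak to perform, so exclude the scores from that batch.

1. The vials most likely dried during cooling or storage. Pour fresh 1% agar at least 1 cm deep, plug the vials once set and cool, and refrigerate them in sealed bags for up to about a week. Check the recipe too, since a thin layer dries quickly and stiff agar gives up less water.
2. They may instead be drying overnight, especially if they looked normal when the flies went in. Check that the plugs fit the new vials, keep them away from the incubator fan, and hold them at 60 to 70% humidity, measured beside the rack.

To confirm, split one cohort overnight between the suspect vials, suspect vials with wet filter paper, and freshly poured vials. If water rescues the flies, you have your answer. If fresh agar also shrinks, fix the humidity. If flies die in the suspect vials despite the water, return to your previous vials and plugs.

Meanwhile, well dampened filter paper in an empty vial works for holding. Drain any free droplets, which trap weak flies, and restart with a new cohort once control survival and memory are back to normal.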